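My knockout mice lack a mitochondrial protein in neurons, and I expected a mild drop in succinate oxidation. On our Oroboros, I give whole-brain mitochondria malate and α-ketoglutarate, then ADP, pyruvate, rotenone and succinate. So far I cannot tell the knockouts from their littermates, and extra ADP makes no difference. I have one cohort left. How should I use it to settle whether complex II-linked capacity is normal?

A succinate rate recorded after rotenone still depends on the substrates that went in earlier. With α-ketoglutarate, brain mitochondria may run at least two fifths slower than with glutamate, and a mild deficit can vanish. Transamination probably raises oxaloacetate, which inhibits complex II, although that explanation remains an inference from limited evidence. Saturating ADP does not rule it out.

Spend your cohort on runs with glutamate, which removes oxaloacetate. Replace α-ketoglutarate with 10 mM glutamate, alongside 2 mM malate. Record respiration after 2 mM ADP and 10 mM pyruvate, then add about 1.5 µM rotenone and 10 mM succinate, having verified the doses by titration. Compare absolute plateaus between genotypes before and after atractyloside. Back this up with a glutamate run in which succinate precedes rotenone.

Also put each preparation through your original sequence. Dividing that succinate rate by the glutamate one and subtracting from one gives the suppression, which may differ by genotype, so avoid rescaling earlier data. Describe capacity as similar only if the genotypes also agree with glutamate present.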